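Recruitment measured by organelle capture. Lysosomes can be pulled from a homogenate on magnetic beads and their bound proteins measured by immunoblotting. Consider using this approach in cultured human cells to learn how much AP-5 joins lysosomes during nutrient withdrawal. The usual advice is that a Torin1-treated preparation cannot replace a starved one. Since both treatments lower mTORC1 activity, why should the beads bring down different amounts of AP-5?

The direction of the difference is known, but its cause is unsettled. In cultured human cells, an hour of starvation increases Rag-dependent recruitment of AP-5/SPG11/SPG15, whereas Torin1 lowers the lysosomal levels of all four AP-5 subunits. A drug-treated preparation therefore gives the wrong sign for the nutritional response.

Starvation releases mTORC1 from lysosomes, while inhibitors leave it attached, so one possibility is that the retained kinase obstructs binding. Another is that the drugs alter Rag nucleotide loading. The presence of mTOR is not a reliable predictor by itself: GDP-locked RagC brings mTOR and SPG15 to the same organelles, and removing lysosomal mTOR by RAPTOR knockdown brings in no extra SPG15.

The same design serves under either explanation. Prepare three replicates each of fed cells, cells given 250 nM Torin1 in medium, and cells washed three times and held in PBS with calcium and magnesium, all for 1 h at 37°C. Blot the captured lysosomes for AP-5, mTOR and LAMP1, and stain matching coverslips for mTOR alongside the complex. Take the nutritional response from starved versus fed lysosomes, and report Torin1 separately.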